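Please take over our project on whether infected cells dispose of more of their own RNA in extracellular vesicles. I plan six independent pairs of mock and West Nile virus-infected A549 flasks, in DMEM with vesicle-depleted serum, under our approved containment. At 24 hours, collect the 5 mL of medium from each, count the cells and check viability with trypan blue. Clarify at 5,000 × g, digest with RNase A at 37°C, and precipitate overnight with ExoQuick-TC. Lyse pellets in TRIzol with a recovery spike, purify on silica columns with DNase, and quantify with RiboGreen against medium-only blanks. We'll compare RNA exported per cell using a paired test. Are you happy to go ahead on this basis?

Your comparison depends on the RNA in both pellets being the cells' own, so I followed what else could survive the preparation. Residual serum RNA should be similar in both arms and is largely covered by the medium blanks. The spike tracks extraction losses, and DNase removes DNA that RiboGreen would detect. Dying cells could add protected RNA, but the early harvest, clarification and viability check limit that concern, even though trypan blue misses early apoptosis.

The virus itself is harder to dismiss. West Nile particles are about 50 nm across, so they stay in suspension at 5,000 × g. Their envelope and capsid shield the genome from RNase A, and ExoQuick precipitates them along with vesicles. TRIzol then releases that RNA, and RiboGreen counts it like any other. This contribution exists only in infected flasks, so neither pairing, blanks nor dividing by cell number removes it.

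It could also be large. An 11 kb genome weighs roughly 6 attograms, so a billion particles carry about 6 ng. As a rough estimate, your 5 mL could contain that many or far more, including noninfectious particles, while its vesicle RNA may amount to only nanograms or tens of nanograms. You could therefore see a reproducible increase with no change in host export. Size exclusion would not separate the particles cleanly, and subtracting viral RNA estimated by PCR could leave a small difference between two uncertain numbers.

I would not go ahead with RiboGreen as the endpoint, as I think the risk of a misleading increase is high. Keep the cultures and preparation, but measure host RNA by sequencing that includes small RNAs and omits ribosomal depletion. Count human reads against spike RNAs added in fixed amounts at lysis, then divide by cell number. That tests whether infected cells release more of their own RNA in protected particles.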